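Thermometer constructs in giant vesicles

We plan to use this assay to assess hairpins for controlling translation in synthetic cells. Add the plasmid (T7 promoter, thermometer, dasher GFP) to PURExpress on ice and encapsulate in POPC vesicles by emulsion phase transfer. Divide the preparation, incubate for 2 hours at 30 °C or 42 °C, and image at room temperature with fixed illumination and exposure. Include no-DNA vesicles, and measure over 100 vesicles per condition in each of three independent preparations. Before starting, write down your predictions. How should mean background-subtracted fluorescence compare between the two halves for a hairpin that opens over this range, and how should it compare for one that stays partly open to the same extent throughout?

I'm used to thinking of RNA thermometers in living bacteria, where comparing 30 °C with 42 °C relies on the expression machinery working well at both temperatures, and on a paired ribosome binding site being hard to use. Does PURExpress in a vesicle have those properties? It contains E. coli ribosomes and initiation factors, and occlusion depends on the RNA's own folding, so the switch should carry over. POPC is fluid at both temperatures, and imaging both halves at room temperature removes any direct thermal effect on GFP brightness.

My main worry is that warming could raise output without any hairpin opening. Transcription, translation and chromophore maturation do speed up with temperature. However, the system works best near 37 °C, so these temperatures straddle its optimum. At 42 °C, faster early synthesis is offset by earlier loss of activity and poorer folding, with no heat shock response to compensate. A two-hour endpoint in a closed compartment also partly reflects finite resources, which compresses differences in rate. My rough estimate is that the machinery alone changes yield by less than twofold, in an uncertain direction. That could confuse a marginal switch, but it is unlikely to imitate or erase a severalfold one. The no-DNA vesicles won't measure this effect, whereas a construct with constant accessibility will.

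I therefore predict that the hairpin that opens will give clearly higher mean fluorescence at 42 °C, plausibly severalfold, with the 30 °C half near background if it closes tightly. The hairpin that stays equally partly open should give signal above background and broadly similar means in both halves, with a ratio near one. I would use that ratio, or the ratio for an unstructured leader, as the baseline for judging weak candidates.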